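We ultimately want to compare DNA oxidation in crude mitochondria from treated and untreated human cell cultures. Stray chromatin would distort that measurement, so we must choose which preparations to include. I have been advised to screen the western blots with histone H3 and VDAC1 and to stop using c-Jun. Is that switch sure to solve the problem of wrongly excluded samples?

Yes, for exclusions caused by Jun. A mitochondrial lane's signal is a sum:

band = resident protein + carried-over protein.

A band establishes carryover only when the resident term is zero. For c-Jun and Jun-D it is positive in some cultured human cells. Mitochondrial DNA lacks histones, so H3 leaves just the carryover term. H3 misses soluble nuclear leakage, but your concern is chromatin, which it tracks.

Blot equal protein from each fraction. Measure oxidation in the VDAC1-positive, H3-negative preparations whose matching nuclear lanes show strong H3.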